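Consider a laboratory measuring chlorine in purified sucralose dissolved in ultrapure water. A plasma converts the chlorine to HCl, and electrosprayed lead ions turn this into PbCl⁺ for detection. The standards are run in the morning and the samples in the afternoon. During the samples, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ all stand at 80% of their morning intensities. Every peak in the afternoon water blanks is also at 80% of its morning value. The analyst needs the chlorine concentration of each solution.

Divide each blank-subtracted PbCl⁺ signal by 0.80 and apply the morning calibration.

Such scaling overcorrects when a matrix acid consumes lead reagent ions. Phosphoric acid, for example, converts them to PbH₂PO₄⁺, which probably still ionizes HCl, so chlorine loses much less signal than the reagent ions do. Here, however, the solutions contain no such matrix, and every peak has fallen equally even in pure water. The instrument has lost sensitivity across the spectrum, and ordinary normalization is appropriate. Rerun one standard as the usual drift check.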